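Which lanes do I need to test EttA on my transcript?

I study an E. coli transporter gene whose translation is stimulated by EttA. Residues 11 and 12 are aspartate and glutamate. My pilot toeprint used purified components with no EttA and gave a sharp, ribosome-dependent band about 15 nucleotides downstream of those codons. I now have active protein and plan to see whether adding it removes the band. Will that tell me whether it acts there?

Yes, provided you add a template control to establish that the band belongs to the motif.

Your design runs into trouble when an acidic nascent peptide destabilises the ribosome so that nothing remains to block reverse transcriptase. There is then no band for EttA to clear, and the ATPase-deficient mutant EttA-EQ2 is used to capture the complex. Your pilot already shows a ribosome-dependent band in the right place without the factor. You have a visible stall, so there is no reason to purify the mutant.

1. Make a second template in which the aspartate becomes asparagine and the glutamate becomes glutamine. Keep everything else the same.
2. Translate each template with buffer or with active EttA, starting at 5 µM. Match the buffer composition and incubation time across these four reactions.
3. For each template, add a reaction with retapamulin or thiostrepton. This marks the start codon and shows that both templates load ribosomes.
4. Keep your ribosome-free controls, since the substitutions could change where reverse transcriptase stops on bare RNA.
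5. Carry out primer extension and run everything next to sequencing ladders. Assign the P-site codon about 15–16 nucleotides upstream of the band.
6. Compare the two buffer lanes first. The stall is motif-specific only if it disappears on the altered template.
7. Then compare buffer with EttA on the native template. If the factor clears the motif-specific band in comparably loaded lanes, you can report a stable stall that EttA rescues. If the band persists, check the activity of your protein before drawing a conclusion.

Finally, change residues 11 and 12 individually in a reporter and measure its EttA dependence. The inferred P site can land on an acidic codon or its neighbour, so the gel alone will not tell you which residue is responsible.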